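Things sealed inside a tough material are easily scored as absent. A kidney stone, briefly ground by hand, can culture negative although it contains living microbes, probably because they remain in the coarse pieces. Beating it to a slurry can recover them. The result reflects how well the specimen was opened as well as what it held.

**Exercise**

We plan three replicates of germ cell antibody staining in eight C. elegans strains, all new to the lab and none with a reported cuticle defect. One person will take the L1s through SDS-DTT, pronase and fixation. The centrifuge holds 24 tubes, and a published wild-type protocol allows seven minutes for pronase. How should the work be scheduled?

**Solution**

The timetable depends on every specimen opening equally fast, and any that lags will understate its contents. Larvae correspond to the stones, although here antibody must get in. A single 24-tube run could leave a slow strain dark in all three replicates, giving a convincing but false loss of signal.

Unlike stones, the larvae must stay partly whole, so harsher treatment for all is no answer. Strains need 7 to 30 minutes for unknown reasons, and some fail even then. Schedule a pilot of all eight, followed by batches small enough to watch, allowing 30 minutes of pronase for each. Inspect every tube every few minutes, stop it as fragments and single cells increase, and record its time. Consider an independently constructed backup for any essential strain.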